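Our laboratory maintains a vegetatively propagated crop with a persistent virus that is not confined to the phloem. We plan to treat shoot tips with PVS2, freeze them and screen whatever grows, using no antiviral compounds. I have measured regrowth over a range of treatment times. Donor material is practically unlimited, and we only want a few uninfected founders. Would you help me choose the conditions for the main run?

The customary choice is the time giving the most regrowth, but that probably carries infected cells safely through the freeze as well. Briefer or moderately longer treatments can reduce recovery while leaving a stubborn virus in place.

Instead, keep increasing exposure until roughly 3–5% of frozen tips develop organized shoots. Do not score mere survival, and do not omit the liquid nitrogen. For potato, bracket 135 minutes at 22°C with 120 and 150. The basis for this is narrow and confined to potato, so establish your own curve.

Calculate the batch as ln(0.05)/ln(1−y), with y equal to the proportion regrowing multiplied by the proportion of those that are clean. That gives 95% odds of at least one founder and typically means hundreds of tips. Run RT-qPCR on all regenerants at three months, then confirm negatives following three months of greenhouse growth.

Should antivirals become acceptable, the preferred potato protocol is four weeks on 100 mg/L ribavirin, then 60 minutes of PVS2 and freezing, which wastes far fewer tips.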